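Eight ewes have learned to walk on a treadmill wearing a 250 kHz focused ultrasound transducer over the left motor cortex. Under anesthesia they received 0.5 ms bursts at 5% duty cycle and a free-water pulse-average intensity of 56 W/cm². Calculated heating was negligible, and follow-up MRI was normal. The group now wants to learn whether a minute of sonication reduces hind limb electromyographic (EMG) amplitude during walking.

Follow the beam inward. It crosses the scalp, then a skull that transmits about 0.26 of its intensity:

In situ pulse-average intensity = 56 × 0.26 ≈ 14.6 W/cm².

Temporal-average intensity = 14.6 × 0.05 ≈ 0.73 W/cm².

Neither number describes the scalp, and anesthesia hides reactions to sensation. Awake, most sheep may shake their heads or lurch at this setting. The cause is unknown, though scalp sensation is plausible. Recorded EMG then combines walking, neuromodulation and disturbance. Suppression is only a few percent, so disturbance must be removed first.

Therefore, give each ewe a ten-second test sonication. If she reacts, lower the intensity and repeat until she stays undisturbed. Expect about a third of the original, roughly 5 W/cm² in situ, or 5/0.26 ≈ 19 W/cm² in water. Evidence for that figure is limited, so let her behavior decide.

Match her final intensity in off-target controls, and randomize these with on-target and no-ultrasound sessions. Confirm that the dose works by looking for a reversible right-leg decrease absent from controls.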